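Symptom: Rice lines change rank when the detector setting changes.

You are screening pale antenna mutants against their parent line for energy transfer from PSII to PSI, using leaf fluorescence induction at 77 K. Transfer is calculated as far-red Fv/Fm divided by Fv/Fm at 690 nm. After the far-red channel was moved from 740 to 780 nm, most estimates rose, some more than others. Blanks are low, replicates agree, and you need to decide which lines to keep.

Likely cause: Direct PSII fluorescence is being scored as transfer. Its tail declines slowly while the PSI band drops steeply, so its share climbs towards 780 nm, by amounts that can differ between lines. Returning to 740 nm leaves some contamination too.

Remedy: Pretreat fresh discs with weak far-red light for 30 minutes. For every line, obtain an Fm spectrum and R = Fv/Fm at 690 nm and each 10 nm from 730 to 780 nm. Read PSI where R bottoms out. Expect about 750 nm in the parent, but locate it yourself in each mutant, where that position is not established.

Next, model the PSII share as γ = (a + bλ)/Fm(λ). Adjust a, b and pure PSI's ratio, RI, by least squares until γR690 + (1 − γ)RI matches R across 730–780 nm. Rank the lines by S = (R/R690 − γ)/(1 − γ) at their minima.

Verification: The fitted curve must show the trough, with RI beneath all measured ratios and γ between zero and R/R690. Recalculate with γ from 0 to 0.20, and treat rankings with overlapping ranges as provisional.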